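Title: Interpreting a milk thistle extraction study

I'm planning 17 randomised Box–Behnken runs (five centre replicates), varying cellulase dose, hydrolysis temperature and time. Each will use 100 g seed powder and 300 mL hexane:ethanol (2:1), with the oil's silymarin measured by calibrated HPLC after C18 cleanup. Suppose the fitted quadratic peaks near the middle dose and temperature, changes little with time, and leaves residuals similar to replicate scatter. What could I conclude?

The first thing I'd weigh is whether a quadratic fitted to 17 runs could predict a peak that real extractions wouldn't deliver. You are estimating ten coefficients, leaving three degrees of freedom for lack of fit and four for pure error, so subtle departures from the model could go unnoticed. That would matter most for an optimum near an untested corner or outside the design. Yours lies near the centre, which you will have measured five times, and the residuals are about the size of the replicate scatter. A seriously wrong prediction would need a sharp feature between your settings, which is unlikely for smooth responses to enzyme dose and temperature.

I'd also consider how much silymarin reaches the oil. It is poorly soluble in oil and hexane, so its recovery depends on the ethanol, and water left from hydrolysis can draw some into a separate phase. The C18 cleanup may lose some too. With moisture, solvent and workup held constant, though, these losses should mainly shift the overall level. To create your peak, they would have to be smallest at the middle of both dose and temperature, and there is little reason to expect that.

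Provided the curvature clearly exceeds the replicate scatter, you could conclude that the quadratic describes your tested region adequately and that the oil's silymarin content is highest near the middle cellulase dose and temperature. Time has little effect within the range tested, so the shortest time is a reasonable economical choice, though that doesn't show that hydrolysis is unnecessary. The optimum applies to silymarin in the oil from this seed material and solvent system, and needn't coincide with the best oil yield or total silymarin recovery. Report the fitted settings with a prediction interval, and expect a confirmation extraction there to come out close to your centre-point mean.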